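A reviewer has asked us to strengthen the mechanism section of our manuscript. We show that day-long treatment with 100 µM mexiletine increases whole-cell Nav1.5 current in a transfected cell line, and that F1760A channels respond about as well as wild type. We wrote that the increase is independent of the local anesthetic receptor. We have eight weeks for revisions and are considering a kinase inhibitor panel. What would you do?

I would withdraw the independence claim and test Y1767A before buying inhibitors. You have excluded a requirement for one residue, best known for its role in acute block. Mexiletine's long-term enhancement is expected to survive that mutation and vanish when nearby Y1767 becomes alanine.

Repeat your incubation with all three constructs, pairing drug and vehicle within every transfection. Remove the drug at 24 hours. Use approximately 15 mM bath sodium, and hold around −140 mV after verifying that this fully relieves inactivation. Normalize treated peak density to each construct's own vehicle group, and fit a construct-by-treatment interaction with cells nested under transfection. If Y1767A alone stays near one, your data favor involvement of the receptor region.

Use the remaining weeks for surface staining and mutant gating curves. In the discussion, you can suggest that neutral mexiletine hydrogen-bonds to Y1767 near the fenestration between domains I and IV, and is too small to reach F1760 simultaneously. Label this a hypothesis, since it rests on docking aimed at that tyrosine and binding has not been measured directly.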